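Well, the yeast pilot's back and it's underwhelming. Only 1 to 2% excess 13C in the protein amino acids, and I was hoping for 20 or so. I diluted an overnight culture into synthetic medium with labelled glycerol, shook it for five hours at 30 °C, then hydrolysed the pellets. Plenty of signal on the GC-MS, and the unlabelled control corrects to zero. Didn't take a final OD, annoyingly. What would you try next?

I'd adapt the cells to glycerol and label for longer, because they probably barely grew. Five hours can be all lag after glucose, leaving mostly old protein.

1. Follow OD in unlabelled glycerol medium for two or three days. Many lab S. cerevisiae strains barely grow on it. If yours stalls, add amino acid supplements or change strain.
2. Wash the adapted cells to remove unlabelled carbon, inoculate at OD 0.05 to 0.1, and harvest after at least three doublings.
3. If they grow but label poorly, cut supplements to the minimum that supports growth, since supplied amino acids dilute the label.

Check your tracer fraction too: 20% labelled glycerol gives at most 17.5% after three doublings. If five hours is essential, measure free metabolites, which label much sooner.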